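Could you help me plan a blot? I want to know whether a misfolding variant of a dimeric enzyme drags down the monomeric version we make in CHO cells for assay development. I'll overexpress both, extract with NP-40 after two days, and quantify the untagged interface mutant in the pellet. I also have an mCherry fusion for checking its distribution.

First find out whether your monomer pellets unaccompanied. The overexpressed, untagged human SOD1 monomer F50E/G51E does, presumably from losing its dimer contact, and rivals the disease mutant A4V by 48 hours. Its fluorescent fusions look soluble, so don't rely on mCherry.

Your enzyme could behave differently. Express that exact untagged construct alone, beside wild type and a known aggregator, using your planned dose, timing and detergent. Compare pellet-to-supernatant ratios across three repeats. If it sits far above wild type, get independent evidence of association before blaming the misfolding variant.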